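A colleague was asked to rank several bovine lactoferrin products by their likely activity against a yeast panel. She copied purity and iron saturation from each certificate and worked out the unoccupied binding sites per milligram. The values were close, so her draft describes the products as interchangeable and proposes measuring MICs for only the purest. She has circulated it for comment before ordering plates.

Keep every product in the assay, and base the provisional ranking on fragment content. Some lactoferrin fragments inhibit yeasts much more strongly than their parent, which a count of empty sites misses. If the purest product is largely intact, it could be around 16-fold weaker than a fragment-rich one, even after its iron is removed.

Run about 2 and 100 μg of each lot on SDS-PAGE, inspect the heavy lane for smaller species, and verify them by MALDI-TOF. Then prepare untreated, iron-depleted and iron-loaded portions of each product. Recheck their protein and iron, and determine MICs side by side up to about 1,024 μg/ml. Differences among depleted products estimate what source contributes, while differences within a product estimate what iron contributes. Do not rank on one doubling dilution.

The revised draft should say that the evidence for fragments is correlational and covers few products. Assaying a controlled digest of the intact material would test that explanation directly.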